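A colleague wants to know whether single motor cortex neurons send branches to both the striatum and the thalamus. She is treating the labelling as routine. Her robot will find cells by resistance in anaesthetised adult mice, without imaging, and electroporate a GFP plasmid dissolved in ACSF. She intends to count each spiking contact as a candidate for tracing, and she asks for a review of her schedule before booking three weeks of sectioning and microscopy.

This schedule would leave her with no axons to trace. In blind mouse electroporation, ACSF pipettes detect neurons but fail to label them, as do saline pipettes, so spiking contacts promise nothing about expression. Potassium gluconate internal solution does give labelled cells. Before booking the microscope, she should replace the ACSF with the complete recipe: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm, carrying her plasmid at 0.1–0.2 µg/µl.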